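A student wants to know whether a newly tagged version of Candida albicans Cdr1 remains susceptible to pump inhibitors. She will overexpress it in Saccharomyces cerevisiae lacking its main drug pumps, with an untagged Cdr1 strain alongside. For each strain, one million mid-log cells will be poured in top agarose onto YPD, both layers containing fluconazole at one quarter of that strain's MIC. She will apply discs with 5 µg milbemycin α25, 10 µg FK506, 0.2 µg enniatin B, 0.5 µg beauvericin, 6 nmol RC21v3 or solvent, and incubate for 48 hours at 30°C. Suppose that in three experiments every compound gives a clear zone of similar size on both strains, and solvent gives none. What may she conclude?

If her conclusion proved wrong despite clean solvent discs, I would first suspect that the compounds stopped growth by themselves, since every plate contains fluconazole. Enniatin and beauvericin are ionophores and can be antifungal. However, 0.2 to 0.5 µg spreading through roughly half a millilitre of agar gives about 1 µg/ml or less, below the levels usually needed for direct toxicity. The other compounds are also used as chemosensitisers at doses that yeast generally tolerates. Toxicity would have to explain zones from five different agents, which I find unlikely. A fluconazole-free plate would confirm this cheaply.

Next I would ask whether the tag had crippled the pump, because setting fluconazole at a quarter of each strain's own MIC could conceal that. FK506 might still give a zone by inhibiting calcineurin and reducing azole tolerance. But that would hardly explain the whole panel, including the Cdr1-directed RC21v3, and she will already have the MICs to show whether the tagged strain is far more resistant than the pump-deficient host.

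I therefore think she may conclude that tagged Cdr1 remains susceptible to all five inhibitors, which sensitise it to fluconazole much as they do untagged Cdr1. She should report both MICs alongside the zones and keep the claim qualitative, because zone size depends on diffusion and could hide a modest change in inhibitor potency.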